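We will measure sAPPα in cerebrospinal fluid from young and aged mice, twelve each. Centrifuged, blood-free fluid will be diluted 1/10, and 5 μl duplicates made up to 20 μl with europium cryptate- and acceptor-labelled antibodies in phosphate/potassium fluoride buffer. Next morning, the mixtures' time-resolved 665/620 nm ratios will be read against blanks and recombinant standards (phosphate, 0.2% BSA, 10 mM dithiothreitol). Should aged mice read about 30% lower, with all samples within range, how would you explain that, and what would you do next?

Since nothing is washed away, I would first ask whether aged fluid could suppress the signal. Each well contains 0.5 μl of CSF in 20 μl, a fortyfold dilution. That leaves roughly 5–15 μg/ml of CSF protein, against 500 μg/ml of BSA from a 5 μl standard. Even doubling CSF protein with age should do little. Blood is excluded, fluoride protects the cryptate, and the delayed ratiometric reading handles most optical interference, so a 30% age-specific artefact is unlikely.

The dithiothreitol also deserves a thought. A 5 μl standard gives 2.5 mM overnight, far exceeding the roughly nanomolar antibodies, and could reduce disulfides in them or in sAPPα. If your CSF diluent lacks it, absolute concentrations could be biased. However, both ages share the same treatment and curve, so a scaling error cancels, and a modest change in curve shape would alter the percentage without creating a difference.

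I would read the result as a real fall of about 30% in CSF sAPPα concentration with age. Reduced α-secretase shedding is a reasonable explanation, although less APP, lower neuronal activity or altered clearance could also produce it. Next, I would measure full-length APP, sAPPα and ADAM10 maturation or activity in cortex and hippocampus, alongside sAPPβ. Lower sAPPα with preserved APP and steady or increased sAPPβ would favour reduced α-cleavage, whereas both fragments falling would suggest reduced supply or faster removal. Before quoting absolute concentrations, run a dilution series of pooled CSF in the same diluent as the standards.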